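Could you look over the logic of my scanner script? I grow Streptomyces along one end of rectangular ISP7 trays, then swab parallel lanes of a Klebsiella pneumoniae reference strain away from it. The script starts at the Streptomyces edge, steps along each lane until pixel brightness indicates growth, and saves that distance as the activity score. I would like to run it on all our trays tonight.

Make the script read to the end of each lane. Klebsiella can grow beside Streptomyces on ISP7 yet be inhibited farther out, and your stopping rule would score that as zero.

Compare each full brightness profile with evenly swabbed lanes on matching producer-free trays, using variation among those controls to set the thinning threshold. Save the start and end of every impaired or empty stretch, subtract to get lengths, and total the two kinds separately. Flag distant inhibition for a fresh repeat. Output "inactive under these conditions" only if the entire lane matches the controls.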